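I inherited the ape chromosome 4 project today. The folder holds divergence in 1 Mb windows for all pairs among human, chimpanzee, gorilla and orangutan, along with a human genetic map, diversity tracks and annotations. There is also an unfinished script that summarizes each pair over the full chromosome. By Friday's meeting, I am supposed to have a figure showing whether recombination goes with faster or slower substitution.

I should make two panels, one for the full chromosome and one for its middle half, each showing divergence–recombination covariance against split time. My instinct says that losing the ends would only flatten the line, but it could tip it downward. Ape chromosome ends recombine heavily, and roughly 5% extra divergence there is enough to hide a negative interior relationship.

I'll first look for tips that rise most in the orangutan comparisons, then slide my cutoff around the start of that rise. Each panel's slope estimates 2·Cov(substitution rate, recombination), which I would lose by using correlation. My three orangutan pairs are almost one observation, so all pairs must share bootstrap blocks.

If the middle goes negative and keeps dropping, higher-recombination windows there are substituting more slowly. I can suggest purifying selection, without ruling out mutation differences. I'll also examine exons and GC content, and use living species' diversity–recombination covariances to judge whether large ancestral populations could suffice. Other groups' findings are mixed, so I have to see whether chromosome 4 actually reverses.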